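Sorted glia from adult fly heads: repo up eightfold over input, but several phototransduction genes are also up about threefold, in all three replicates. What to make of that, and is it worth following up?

My best bet is photoreceptor material coming through the sort. Photoreceptors break up during dissociation, and their very abundant transcripts can travel as debris or in fragments attached to the glia that wrap their axons. Three agreeing replicates don't exclude this, because the same preparation produces the same carryover. It deserves one quick check before you invest in it, and the eightfold repo enrichment says that the sort is broadly working.

Start with the data you have. If ninaE, Arr2, trp, inaD and norpA rise together with photoreceptor genes outside the cascade, such as chaoptin, you are probably collecting pieces of photoreceptors or whole cells. Enrichment over input suggests selective carryover, so check whether your driver labels the retina and whether autofluorescent eye material enters your gate, using reporter-negative heads of the same eye colour. Depletion of elav and nSyb would argue against general neuronal contamination, but wouldn't clear the eye.

Real glial expression becomes more plausible if only a few genes rise while rhodopsins and chaoptin are depleted. Some components, including norpA and Galphaq, have signalling roles outside the eye, so their presence needn't imply light sensing. Look them up in the Fly Cell Atlas head data, where restriction to one glial subtype would be encouraging and a low level across all clusters would suggest ambient RNA.

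The quickest experiment is to sort from dissected brains with the retina and lamina removed, using a viability dye, a DNA stain to select nucleated events and tight singlet gates. Run qPCR for repo, chaoptin and three of the hits against matched input. If the enrichment persists without chaoptin, follow it up with HCR alongside a glial membrane marker. If it disappears, flag those genes as probable carryover and move on. The exception is if you care about retinal or lamina glia, which that dissection also removes, in which case go straight to HCR on head sections.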